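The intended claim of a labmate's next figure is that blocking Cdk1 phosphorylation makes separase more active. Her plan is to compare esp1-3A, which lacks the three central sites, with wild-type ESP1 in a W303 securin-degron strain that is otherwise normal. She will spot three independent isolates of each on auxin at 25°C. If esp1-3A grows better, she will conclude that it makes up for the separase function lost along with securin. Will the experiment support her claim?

It will not. She should indeed see partial rescue, provided CDC55 is intact, but that favors the opposite conclusion. Under these conditions, securin depletion leaves separase too active, and adding wild-type ESP1 or phosphomimetic ESP1-3D makes growth poorer still. More isolates cannot correct a reversed interpretation.

Her argument treats the degron as a deletion, yet both phosphosite alleles harm pds1Δ cells. How securin is removed probably accounts for the disagreement, though this is not established.

The figure needs a panel showing what more separase does in her strain. She should introduce centromeric wild-type ESP1 or empty vector, maintain selection, and spot ten-fold dilutions at 25°C with and without 500 µM indole-3-acetic acid. Rescue by the extra copy would support her premise of too little separase, and no effect would leave the direction open. If, as expected, it worsens growth only on auxin, she should rewrite the claim to say that esp1-3A is probably less active than wild type.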